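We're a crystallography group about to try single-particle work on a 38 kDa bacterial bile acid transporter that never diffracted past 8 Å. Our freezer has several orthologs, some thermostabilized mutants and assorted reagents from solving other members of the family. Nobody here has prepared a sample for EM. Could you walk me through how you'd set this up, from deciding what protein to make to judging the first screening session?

I'd make a complex with a rigid binder, since 38 kDa in a micelle is very hard to align. Your freezer may already hold one.

1. Screen orthologs and mutants by fluorescence size exclusion and thermal stability, keeping those that still bind or transport substrate.
2. Test any Fabs or nanobodies from your family structures for a peak shift, favoring folded epitopes. Use a Fab directly, or enlarge a nanobody with NabFab or Legobody, adapting its framework if needed. If none binds, check those structures for a nanobody gripping mainly one short loop. If your equivalent loop is similar in length and dispensable, graft in that segment and its supporting residues without linkers, then recheck binding and transport. This is uncertain for your fold, but avoids fusion junctions that can bend. Otherwise, insert BRIL between adjacent helices and add anti-BRIL Fab.
3. Purify in DDM, exchange into about 0.002% LMNG, and keep sodium present. Add a 1.5-fold excess of binder and run size exclusion without glycerol. Check assembly by negative stain.
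4. With your facility's help, freeze fresh complex at 2, 4 and 6 mg/mL. Apply 3 µL to glow-discharged R1.2/1.3 gold grids and blot for 3–5 seconds at 4 °C and 100% humidity.
5. Look for thin ice with dense, separate particles, then collect 500–1,000 movies at about 0.8 Å per pixel and 50–60 electrons per Å².

Success means 2D classes showing varied views with helices inside the micelle. A sharp binder beside a blur suggests flexibility, so change the binder or junction. For empty holes, raise the concentration, and for aggregation, try nanodiscs.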